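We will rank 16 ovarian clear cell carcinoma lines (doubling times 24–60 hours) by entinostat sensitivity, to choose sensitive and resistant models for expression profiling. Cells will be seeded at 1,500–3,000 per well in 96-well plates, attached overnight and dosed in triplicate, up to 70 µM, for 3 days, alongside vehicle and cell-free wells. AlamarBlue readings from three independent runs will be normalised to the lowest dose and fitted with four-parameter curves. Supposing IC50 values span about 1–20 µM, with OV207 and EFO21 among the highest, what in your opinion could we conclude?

Let's start by counting divisions. In 72 hours, our fastest line doubles three times and our slowest only 1.2 times. Entinostat acts substantially by arresting growth, and complete arrest would leave the fast line at about 13% of control but the slow line at about 44%.

Could that scramble the ranking? To reach half the control signal, we need to cut growth rate by a third in the fast line, but by over 80% in the slow one. With Hill slopes of 1 to 2, identical sensitivity could give roughly three- to tenfold differences in absolute IC50, a large part of our twentyfold spread. Killing at high doses, or using the fitted midpoint, would reduce this bias without necessarily removing it.

We should also check that the lowest dose matches vehicle, since otherwise our normalisation hides some of the response in sensitive lines.

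So we can conclude that OV207 and EFO21 are among the least inhibited over three days, but not yet that they are intrinsically resistant. Profiling these extremes could largely recover a proliferation signature. Let's plot IC50 against doubling time, add a plate read at dosing to calculate growth-rate-corrected GR50 and GRmax, and retest candidates over matched numbers of doublings. We then choose sensitive and resistant lines with similar growth rates.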